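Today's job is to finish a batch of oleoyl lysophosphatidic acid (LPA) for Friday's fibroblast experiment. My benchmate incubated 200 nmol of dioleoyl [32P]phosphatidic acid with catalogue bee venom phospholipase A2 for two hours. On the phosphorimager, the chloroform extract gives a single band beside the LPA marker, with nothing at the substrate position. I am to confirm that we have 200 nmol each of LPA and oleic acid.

I cannot confirm that yet. The enzyme may contain a phosphatase that converts fresh LPA to monoolein, sending its label into the aqueous wash. The image would look just as clean with that third lipid present. I will get the actual amount by dividing recovered LPA counts by the substrate's decay-corrected specific activity. Then I will look for monoolein beside a standard on a primuline-stained plate developed in hexane/diethyl ether/acetic acid (60:40:1). If it appears, I will purify the LPA by preparative TLC, because Friday's oleic acid control would not cover it.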